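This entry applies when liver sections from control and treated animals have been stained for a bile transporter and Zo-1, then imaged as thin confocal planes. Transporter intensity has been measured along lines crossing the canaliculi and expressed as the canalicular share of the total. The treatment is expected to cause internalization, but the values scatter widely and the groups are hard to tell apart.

**Likely cause:** The score includes the canalicular center, which may be bright or dark depending on whether the plane cuts microvilli or lumen.

**Remedy:** Exclude the center, and use lines with two distinct, equally bright Zo-1 peaks. Combining both sides, measure transporter in a 0.5 µm band centered on each peak (M), the 0.5 µm immediately outward (N), and a deeper 1 µm cytoplasmic band (F). Compare M/(N + F) using animals as replicates.

**Check:** The cause is unconfirmed, so verify that tissue with known internalization gives a lower ratio.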